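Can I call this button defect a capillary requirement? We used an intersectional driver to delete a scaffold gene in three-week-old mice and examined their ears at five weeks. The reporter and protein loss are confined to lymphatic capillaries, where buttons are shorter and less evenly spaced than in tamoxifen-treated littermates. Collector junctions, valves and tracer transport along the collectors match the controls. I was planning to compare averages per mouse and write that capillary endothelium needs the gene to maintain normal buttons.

Yes, go ahead with that analysis and that wording.

This inference gets into trouble when capillaries empty into severely disrupted collectors. Their buttons can then become disorganized even if they retain the gene, which is why a capillary phenotype in a pan-lymphatic knockout does not settle where the gene acts. Your collectors have normal walls and valves and carry tracer normally, so there is no downstream damage to blame. Gene loss and the defect coincide in the capillaries, and the straightforward reading holds.

Select capillaries by their blind ends and position in the network, sampling the same ear regions in both groups. With genotypes concealed, measure button length, spacing and orientation. Set the normal ranges from your treated littermates, remembering that gaps between buttons are normal in themselves. Then calculate one value per animal for each measure and compare the groups. If the difference holds across mice, report a requirement within capillary endothelium at this age and site. You do not need an additional collector-specific cross for that claim.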